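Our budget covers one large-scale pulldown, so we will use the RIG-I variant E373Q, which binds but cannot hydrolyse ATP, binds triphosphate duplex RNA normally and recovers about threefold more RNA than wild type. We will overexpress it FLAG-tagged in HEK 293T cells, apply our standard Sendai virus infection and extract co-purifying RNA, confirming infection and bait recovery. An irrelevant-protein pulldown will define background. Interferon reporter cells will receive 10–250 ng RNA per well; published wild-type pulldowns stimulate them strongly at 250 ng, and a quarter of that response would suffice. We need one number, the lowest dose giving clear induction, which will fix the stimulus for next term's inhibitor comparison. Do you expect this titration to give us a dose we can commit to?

The 25-fold dose range is reasonable, and the infection, bait and irrelevant-protein checks cover the ordinary ways a pulldown fails. The dose is set by mass, however, so success depends on what fraction of the recovered RNA is stimulatory, and the published benchmark comes from wild type.

That makes the source of the threefold extra RNA important. RIG-I uses ATP hydrolysis to release unsuitable RNA, which helps it distinguish viral triphosphate duplexes from far more abundant host structures. A variant that binds ATP without hydrolysing it should stay on host RNA, including ribosomal RNA. Normal binding to a pure triphosphate duplex says nothing about selectivity in a cell. The extra yield is therefore likely to be largely host material with little activity in the reporter cells. The irrelevant-protein control would not flag it, because it is bound by the bait itself.

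Simple dilution might be tolerable. If the variant captured as much viral RNA as wild type within three times the mass, 250 ng would act like about 80 ng of wild-type material. Assuming a roughly proportional response, that gives a third of the published signal against the quarter required. But this narrow margin exists only at the top dose, and disappears if viral RNA recovery falls by just over a quarter. A saturated published response would leave more room, but that is not established.

There are two reasons to expect such a fall. The variant is expressed before the virus arrives, so it can become occupied by host RNA that it releases poorly. It can also signal from that RNA, inducing an antiviral state that may reduce Sendai replication and hence the supply of ligand. Confirming infection and bait recovery would exclude neither effect. Together with dilution, they could leave the whole titration weak or flat, with no budget to repeat it.

I would not expect the E373Q titration to give a dose you can safely commit to. Spend the single pulldown on wild-type RIG-I, accepting less RNA for a probably much higher activity per nanogram, and run the same titration. Freeze that preparation in single-use aliquots, since the dose will apply only to the batch on which it was measured.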